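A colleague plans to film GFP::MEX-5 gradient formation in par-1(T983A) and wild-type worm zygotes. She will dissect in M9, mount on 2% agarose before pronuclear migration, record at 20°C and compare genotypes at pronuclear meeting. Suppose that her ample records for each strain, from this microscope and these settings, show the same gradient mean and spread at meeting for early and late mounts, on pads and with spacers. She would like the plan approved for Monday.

The thing to ask about a plan like this is whether the slide influences the gradient. Ordinary pads compress embryos, and par-1(T983A) zygotes can give variable results on them. Pressure during polarization might be to blame, as might earlier dissection and the longer exposure to buffer and light. Where early embryos differ, one would begin by trying only zygotes already in pronuclear migration when covered.

Her records answer that question. An effect of pressure would have separated pads from spacers. An effect of early handling would have separated early from late embryos on both mounts. Neither appears in the mean or the spread, in either strain, under the conditions she will use. Restricting her to late embryos would gain nothing and would remove the beginning of the process she wants to film.

Her routine can therefore run as follows.

1. Dissect adults of each strain in M9 and transfer young zygotes to 2% agarose pads, as she did for her records.

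2. Add the coverslip and note each embryo's stage in transmitted light. Choose embryos by the same criteria in both strains before turning on the laser, so the look of a gradient cannot influence selection.

3. Film at 20°C with her existing settings, letting the embryos develop on the slide.

4. Find the frame of pronuclear meeting in each movie and measure the gradient there. The mutant's gradient weakens during mitosis, so later frames must not be pooled with those at meeting.

5. Compare the genotypes, showing the spread as well as the mean, and mention the mounting records in her methods. A shallower mutant gradient is expected and can be read as a property of the strain.

The plan is approved as written, and she should start on Monday with early mounting on ordinary pads.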